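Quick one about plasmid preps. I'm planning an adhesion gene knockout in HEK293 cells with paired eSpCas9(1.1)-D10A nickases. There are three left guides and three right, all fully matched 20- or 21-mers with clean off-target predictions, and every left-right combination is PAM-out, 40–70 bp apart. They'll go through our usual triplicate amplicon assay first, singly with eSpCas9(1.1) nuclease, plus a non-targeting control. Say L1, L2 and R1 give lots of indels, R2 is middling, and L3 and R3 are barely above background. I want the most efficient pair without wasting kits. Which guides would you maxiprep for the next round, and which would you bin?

The obvious choice is to keep L1, L2 and R1, but that assumes nuclease indels predict how well a guide nicks. The pair geometry suits D10A, the off-target predictions are clean, and triplicates with a non-targeting control make noise an unlikely explanation. The high scorers evidently bind and cut. I am less sure what the low scores mean.

L3 and R3 might be poorly expressed, misfolded or blocked by chromatin, which would also hurt the nickase. But indels mostly require both strands to be cut, by HNH and RuvC, whereas D10A needs only HNH. A guide that supports HNH cutting with poor RuvC cutting would produce nicks that are repaired almost invisibly. It would look dead in this assay while doing everything a paired nickase needs.

Is that plausible here? The eSpCas9(1.1) substitutions weaken contacts with the non-target strand, which is the one RuvC cuts. The enzyme is also sensitive to guide length and the 5′ end, and some of these guides are 21-mers. Full matching therefore does not rule out uneven cutting of the two strands. Pair efficiency also depends on how the resulting overhangs are repaired, which no single-guide assay measures.

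I cannot say that L3 or R3 will win, but I think the risk of discarding a good nicking guide is real, and there are only nine combinations. Transfection-grade minipreps should supply enough DNA for small wells of HEK293 cells.

I would bin none and maxiprep none yet. Test all nine pairs with the actual eSpCas9(1.1)-D10A nickase, using an amplicon long enough to capture deletions spanning both sites, then maxiprep the two guides whose pairing gives the most frameshifting indels.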